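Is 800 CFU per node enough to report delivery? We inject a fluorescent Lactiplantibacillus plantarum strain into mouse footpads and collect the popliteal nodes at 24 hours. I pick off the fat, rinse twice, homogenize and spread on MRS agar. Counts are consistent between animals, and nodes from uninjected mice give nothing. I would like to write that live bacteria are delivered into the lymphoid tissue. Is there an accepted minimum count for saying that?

No colony threshold establishes that. Your homogenate includes the capsule and remnants of lymphatic vessels, which picking and rinsing are unlikely to clear. Bacteria held there can give hundreds to a thousand colonies. That range rests on little evidence, so find out where your own strain sits.

Repeat the experiment, plating some nodes and fixing matched ones with their fat still on. Cut 10 µm longitudinal frozen sections at several depths. With 800 bacteria, imaging 5% of the tissue should reveal about 40, although clustering makes this less dependable.

Label B cells with B220, T cells with CD3 and nuclei with DAPI, avoiding your reporter's color. Then tile the complete sections at about 40×, margins included. Tally all intact bacteria under four headings: surrounding tissue, capsule or subcapsular sinus, B-cell zone and T-cell zone. Use mice given unlabeled bacteria to judge background.

Give each mouse's tallies and the fraction in the two lymphocyte zones. Bacteria there, together with growth on plates, support your sentence. If they are all peripheral, write that the strain drained to the node by 24 hours.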